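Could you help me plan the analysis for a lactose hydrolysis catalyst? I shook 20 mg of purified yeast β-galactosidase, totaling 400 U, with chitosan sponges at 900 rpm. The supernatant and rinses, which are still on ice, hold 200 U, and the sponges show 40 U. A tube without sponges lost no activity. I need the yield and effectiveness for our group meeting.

You need a protein assay before quoting either number. The missing 200 U may include enzyme that is still dissolved but was inactivated by shaking with the sponges. Your control contained no sponge, so it cannot rule that out.

1. Inspect the liquids for precipitate, which would be miscounted as bound enzyme.
2. Confirm the starting 20 mg and measure total protein, P₁, in the supernatant and rinses. Use buffer shaken with sponges as their blank.
3. Compare 200/P₁ with your starting 20 U/mg. A fall beyond replicate error signals inactivation in solution.
4. Calculate yield as (20 − P₁)/20.
5. Calculate effectiveness as 40 U/[(20 − P₁) mg × 20 U/mg].

Activity alone gives 50% yield and 20% effectiveness, which are only an upper and a lower bound, respectively. If P₁ turned out to be 15 mg, the answers would be 25% and 40%.

Should specific activity have dropped, try slower shaking. Compare units per gram of sponge before switching, because the faster speed may still give the more active catalyst.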